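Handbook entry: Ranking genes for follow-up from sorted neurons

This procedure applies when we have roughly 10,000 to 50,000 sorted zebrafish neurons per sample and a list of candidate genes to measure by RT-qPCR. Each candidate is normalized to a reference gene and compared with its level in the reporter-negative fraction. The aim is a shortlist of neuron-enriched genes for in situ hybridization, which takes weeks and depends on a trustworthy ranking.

A hasty ranking can promote silent genes, because unequal genomic DNA carryover between fractions looks like enrichment.

1. Extract with RNeasy Plus Micro. Its gDNA Eliminator column leaves little DNA at these inputs. RNAqueous Micro's DNase is less dependable, and residue can outlast a second digestion.

2. Pilot both fractions, using about five extractions with removal and five without. The kit preference rests on sparse whole-embryo evidence, and columns can saturate.

3. Digest half of each eluate with heat-labile double-strand-specific DNase. This shows what extra treatment achieves without cleanup losses.

4. Test 2 ng by qPCR without reverse transcription against a multicopy repeat and a reference gene that amplifies from DNA. The repeat's many copies uncover contamination the gene overlooks. No-template controls identify reagent background.

5. Estimate the proportion left as 2^(Cq untreated − Cq treated), separately for each assay, since their sensitivities differ.

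6. Require further digestion and retesting whenever the gene amplifies. A weak repeat alone signifies traces, so digestion is discretionary.

7. Rank candidates only after both fractions pass, so that differences reflect RNA.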